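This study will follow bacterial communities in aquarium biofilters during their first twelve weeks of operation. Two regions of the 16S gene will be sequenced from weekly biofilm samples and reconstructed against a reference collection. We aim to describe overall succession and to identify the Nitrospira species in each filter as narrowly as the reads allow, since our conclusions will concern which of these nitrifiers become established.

A hasty report would present the combined Nitrospira candidate list as the narrowest the data can give, without having looked at either region alone. In bacterial mock communities, reconstructing two regions jointly reduces ambiguity on average, yet roughly 40% of species are resolved less well than by their better region. For natural biofilms the species-by-species outcome is unsettled, so we will expect an overall benefit without assuming that Nitrospira shares it. The comparison costs two additional computational runs per sample.

1. We will fix one reference collection and one set of filtering settings, and use the same reads throughout, so that the runs differ only in the regions included.

2. We will reconstruct every sample three ways: from the first region, from the second, and from both. This is the essential step, because a loss is invisible in the joint output.

3. Within each run, we will merge reconstructed groups by species, discard species whose total is below 0.1%, and renormalize the remaining abundances.

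4. For each Nitrospira species, we will collect the candidate sequences from all of its groups and divide each weight by their sum to obtain proportions p.

5. We will calculate ambiguity as exp(−Σ p ln p). Four equally weighted candidates give a value of four, while one dominant candidate gives a value near one. The value describes how concentrated the list is and says nothing about its correctness.

6. We will compare the joint value with the lower single-region value, retaining the joint list when its value is equal or smaller. Otherwise, both lists will be carried forward.

Succession figures will use the joint reconstruction. Every conclusion about a Nitrospira species will be accompanied by its three ambiguity values, and targets that lose resolution jointly will be reported with both candidate lists until independent evidence, such as Sanger sequencing of cloned 16S genes, establishes their identity.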